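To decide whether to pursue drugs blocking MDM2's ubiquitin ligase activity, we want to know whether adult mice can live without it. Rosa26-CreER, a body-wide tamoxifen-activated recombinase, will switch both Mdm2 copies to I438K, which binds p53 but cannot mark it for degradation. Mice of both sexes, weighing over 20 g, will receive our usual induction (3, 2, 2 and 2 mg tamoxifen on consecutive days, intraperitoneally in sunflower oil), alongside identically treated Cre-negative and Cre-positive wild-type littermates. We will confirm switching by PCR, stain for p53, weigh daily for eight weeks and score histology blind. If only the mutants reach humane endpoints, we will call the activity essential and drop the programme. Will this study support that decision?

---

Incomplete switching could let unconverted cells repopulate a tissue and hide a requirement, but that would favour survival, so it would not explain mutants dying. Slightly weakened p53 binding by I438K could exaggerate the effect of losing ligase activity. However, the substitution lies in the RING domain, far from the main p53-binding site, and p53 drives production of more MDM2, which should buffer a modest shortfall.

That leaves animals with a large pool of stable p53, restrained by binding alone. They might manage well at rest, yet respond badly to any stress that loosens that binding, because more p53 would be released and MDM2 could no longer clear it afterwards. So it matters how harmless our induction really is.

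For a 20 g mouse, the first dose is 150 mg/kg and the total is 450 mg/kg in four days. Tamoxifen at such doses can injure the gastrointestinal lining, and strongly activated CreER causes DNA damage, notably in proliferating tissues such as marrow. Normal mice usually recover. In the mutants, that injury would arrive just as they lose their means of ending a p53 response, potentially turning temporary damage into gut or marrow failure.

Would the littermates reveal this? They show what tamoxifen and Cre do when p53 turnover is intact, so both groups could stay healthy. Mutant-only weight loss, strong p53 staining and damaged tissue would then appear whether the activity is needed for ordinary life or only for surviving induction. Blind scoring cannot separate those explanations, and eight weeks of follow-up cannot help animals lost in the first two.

We therefore need an induction that switches as many cells while sparing the vulnerable tissues. Does the tamoxifen have to enter through the abdomen? Our injections bathe the intestine in oil and concentrated drug on four consecutive days, and smaller doses would still land there. A depot under the skin would avoid that contact, although systemic tamoxifen and Cre activity would remain.

Argument alone cannot rank those insults. It took an experiment to find that abdominal dosing can cause diarrhoea, gut damage and severe weight loss only in mutants, whereas subcutaneous dosing tends to leave them well and similarly switched. This rests on few animals, and the responsible component is unsettled.

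Our present design could thus end the programme over an artefact. We should keep the doses and inject subcutaneously over the back, piloting a small group with daily weights and gut histology. We should also measure recombination after induction and at eight weeks, in case unswitched cells take over. We cautiously expect those mutants to survive.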